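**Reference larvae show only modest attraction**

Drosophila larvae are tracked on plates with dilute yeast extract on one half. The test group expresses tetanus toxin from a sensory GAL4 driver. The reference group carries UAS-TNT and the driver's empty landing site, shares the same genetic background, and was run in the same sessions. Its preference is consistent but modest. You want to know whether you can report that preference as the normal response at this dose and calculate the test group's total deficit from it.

**Diagnosis.** A modest reference score deserves suspicion when it comes from animals expressing inactive tetanus toxin, IMPTV. That protein can itself reduce a behavior, leaving scores between those of non-expressing and silenced animals. Normal attraction then has to be measured in a separate group.

Your reference larvae have an empty landing site, so they have no GAL4 to drive the transgene. They are already the appropriate non-expressing baseline, and you can use their score as it stands.

**Action.**

1. Calculate (time on yeast − time on the plain half)/total time for each plate.
2. Report the reference mean and its confidence interval as normal attraction at this dose, without any upward adjustment.
3. Subtract the test mean from the reference mean. Give this total deficit with its confidence interval, counting plates as replicates.

If future experiments need a stronger response, run a dilution series in the reference genotype. Assigning the deficit specifically to synaptic block is a separate question that would need an inactive-toxin comparison. The two quantities you want require no additional group.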